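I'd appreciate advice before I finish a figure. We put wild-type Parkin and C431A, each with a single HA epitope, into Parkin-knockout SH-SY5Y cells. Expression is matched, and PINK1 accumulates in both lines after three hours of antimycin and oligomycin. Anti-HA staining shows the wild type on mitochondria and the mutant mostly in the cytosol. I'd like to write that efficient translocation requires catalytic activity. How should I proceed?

Go ahead with that interpretation. Localization can mislead when a self-associating tag, such as GST or Ash, lets inactive Parkin accumulate on scarce phospho-ubiquitin. Your single HA epitope does not self-associate, so that concern does not apply. The mutant's poor recruitment fits its inability to deposit ubiquitin for PINK1 to turn into further docking sites. Keep your constructs, score over 100 cells per condition in each of three experiments alongside vehicle controls, and report the percentage with mitochondrial Parkin. State that the conclusion applies to these cells at three hours.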